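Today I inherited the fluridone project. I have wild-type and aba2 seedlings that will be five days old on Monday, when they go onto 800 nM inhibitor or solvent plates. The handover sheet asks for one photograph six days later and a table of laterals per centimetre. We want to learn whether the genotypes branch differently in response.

I expect shorter roots to inflate that ratio. Could I just use totals? No, because existing root should gain laterals, probably from a passing auxin rise, while fresh growth makes fewer. Those could cancel, and scoring fresh growth alone would miss the gain.

So I'll mark every tip on Monday and photograph daily. Around Thursday or Friday, if the images support that timing, I'll record counts and lengths on each side of the mark against each genotype's matching solvent segments. More laterals above the mark will mean real induction, whatever happens to length.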